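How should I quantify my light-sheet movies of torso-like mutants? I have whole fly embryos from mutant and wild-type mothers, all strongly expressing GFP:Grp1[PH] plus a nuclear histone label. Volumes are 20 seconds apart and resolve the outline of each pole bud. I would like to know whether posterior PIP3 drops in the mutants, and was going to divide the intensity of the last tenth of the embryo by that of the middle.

That could give you the wrong sign. On any microscope, this much sensor can keep the poles bright, even over a wider area, after Torso signaling is gone. It might be binding other phosphoinositides, though that is unproven.

Instead, outline every bud in 3D, divide its raw mean membrane intensity by its mean cytoplasm (excluding the nucleus), and average within each embryo. Synchronize the traces on cycle 10 metaphase, show the five minutes leading up to it, and run Mann–Whitney at metaphase. A couple of minutes earlier, you may see nothing. Support for that timing is limited, so check it in separate embryos.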